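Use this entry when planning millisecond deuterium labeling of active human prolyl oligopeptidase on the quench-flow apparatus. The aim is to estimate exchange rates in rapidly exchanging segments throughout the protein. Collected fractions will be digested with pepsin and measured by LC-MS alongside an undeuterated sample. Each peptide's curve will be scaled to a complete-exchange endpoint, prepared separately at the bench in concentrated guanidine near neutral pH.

1. Divide the endpoint protein between two tubes. This enzyme loses specific peptides containing proline and alanine in near-neutral 6 M guanidine, so one ordinary endpoint would leave their curves unscaled. Fast labeling does not help, because the endpoint still sits in denaturant.

2. Give one tube KYP-2047 and the other an equal amount of its solvent. Start by trying the addition before guanidine. Inhibition is a workable response, but the dose and the extent of recovery are not established, so assess both from the peptides detected.

3. Hold both for 3 hours at 25 °C in 6 M deuterated guanidine, pD 7.4, with reductant. Match the deuterium fraction reached after mixing in the apparatus, so that endpoints and samples share a scale.

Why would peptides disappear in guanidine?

The cause is not known, and the loss has been described only in passing. The enzyme cuts after proline and alanine, which makes self-cleavage plausible, although it normally prefers short substrates. Aggregation and altered pepsin digestion have not been ruled out.

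4. Quench and process the tubes like the timed fractions, so that back-exchange matches. One suitable quench gives pD 2.5, 2 M guanidine and 20 mM DTT after mixing.

5. Score recovery in each tube against the undeuterated sample, marking missing peptides that contain proline or alanine. Comparing only the two endpoints would overlook anything lost from both.

6. Look specifically for the catalytic serine peptide. It goes undetected when the enzyme is labeled with a covalent inhibitor bound and may also vanish from the inhibited endpoint, so that tube should never stand alone.

7. Assign the endpoints. Use the solvent tube throughout if it is complete. Otherwise, use it for survivors, including the catalytic peptide, and use the inhibited tube for restored peptides. Divide each timed mass gain by its endpoint gain. If neither tube yields a peptide, investigate inhibition and preparation, and report that curve uncorrected.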